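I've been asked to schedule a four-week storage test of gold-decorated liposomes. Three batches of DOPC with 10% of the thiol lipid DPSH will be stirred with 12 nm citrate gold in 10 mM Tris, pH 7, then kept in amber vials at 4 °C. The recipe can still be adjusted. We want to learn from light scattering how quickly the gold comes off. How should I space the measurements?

Any schedule for watching something come apart presumes that it was assembled, and here assembly is left to collisions between particles of one sign. At low ionic strength those encounters mostly stop short of contact, so even a very strong bond goes unmade.

The phosphate on DPSH makes these vesicles negative, like the citrate gold. I'd see free particles at the first time point and might infer very rapid shedding. All three batches would agree, and closer sampling would never reveal that nothing had been attached.

The first booking must therefore be for the preparation. Thiols won't do the job unaided, so I'll make the membranes positive with DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, checking for about +38 mV. For each batch, 100 µL at 3 mg/mL goes into 220 µL of stirring colloid, roughly 1 mM in gold atoms, for two hours. I can sample on days 0, 1 and 3 and then weekly, but the clock starts only when a batch shows a Z-average roughly 15–45 nm above bare vesicles, polydispersity near 0.2 or less, and no separate gold peak.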